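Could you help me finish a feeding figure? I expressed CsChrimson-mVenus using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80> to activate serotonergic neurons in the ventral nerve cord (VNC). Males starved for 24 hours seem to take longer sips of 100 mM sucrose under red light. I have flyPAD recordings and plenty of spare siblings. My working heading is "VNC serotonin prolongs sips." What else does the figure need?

It needs brain images. This intersection can also label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells lie where known sugar-responsive neurons do, so they could affect sucrose feeding, although that identification rests on position alone.

1. Stain siblings of the same genotype for mVenus and serotonin. Count SEL and PLP cells in several brains, assuming they are included until shown otherwise.
2. Compare your flies with full Trh-Gal4 and Trh-Gal4 plus tsh-Gal80, both fed and starved. The two restricted genotypes may share brain cells, so even opposite effects cannot locate yours.
3. Trigger two seconds of titrated light on food contact, because VNC serotonin slows walking. Include unlit siblings and illuminated genetic controls.
4. Analyze sip duration and inter-sip intervals separately.

If the effect holds and those cells are labeled, write: "Activating Trh/tsh neurons, comprising VNC cells and a few SEL and PLP cells, lengthened sips in starved males." Keep your original heading only if longer sips persist with brain expression verifiably absent.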